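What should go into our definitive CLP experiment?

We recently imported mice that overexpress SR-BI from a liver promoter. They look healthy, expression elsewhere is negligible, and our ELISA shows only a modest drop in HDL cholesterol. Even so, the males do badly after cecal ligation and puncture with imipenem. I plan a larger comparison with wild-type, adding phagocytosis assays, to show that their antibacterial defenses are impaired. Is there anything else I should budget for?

Best answer: The cholesterol that a mouse stores for making corticosterone comes largely from HDL. With an overexpressing liver competing for it, the adrenals can be virtually lipid-free at rest despite negligible transgene expression of their own. Your mice could be dying from a weak stress response, and enlarging two untreated groups would never reveal it.

Start with about five mice per genotype at baseline and another five at 24 hours after CLP. Stain frozen adrenal sections with Oil Red O and express droplet area as a percentage of cortex. Sections may be almost blank, so use a counterstain for the outline and stain wild-type glands alongside. Your ELISA cannot replace this. Reported HDL drops vary widely for unexplained reasons, so run an enzymatic assay on the same plasma too, with sex-matched controls.

Next, measure corticosterone during sepsis in roughly eight mice per genotype. Ask whether it matches wild-type, since merely rising is not enough.

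Your main expense should be steroid and vehicle survival arms in both genotypes. Around 17 mice each can reveal a large rescue, but an interaction test needs more. Straight after surgery, give 6α-methylprednisolone at 1.6 mg/kg and fludrocortisone acetate at 40 µg/kg subcutaneously, in 20 mL/kg saline containing 3% DMSO. Follow with half doses on each of the next four days. An extra arm without fludrocortisone tells you whether glucocorticoid suffices.

Above all, compare treated mice with vehicle mice of their own genotype. Steroids can increase deaths among controls, making the genotypes look equal without rescuing anything. Improvement suggests adrenal involvement if the lipid and hormone results agree, which matters because steroids also curb inflammation. No improvement directs you to other mechanisms.

The evidence is slim and confined to males with early, antibiotic-treated sepsis. Some lines lose much of their lipid yet respond adequately, so let your own measurements decide.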